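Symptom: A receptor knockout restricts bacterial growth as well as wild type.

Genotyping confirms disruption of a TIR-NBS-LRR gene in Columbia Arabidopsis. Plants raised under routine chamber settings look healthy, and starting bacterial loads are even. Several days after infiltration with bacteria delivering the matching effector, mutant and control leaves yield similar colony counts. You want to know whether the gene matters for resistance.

**Possible cause:** The chamber may be cool enough for a second defense to conceal the loss. Two degrees can decide this. Plants lacking RPS4 can resist normally at 22°C, partly through Columbia's SNC1 gene, yet be fully susceptible at 24°C. Repeating the assay at the same setting leaves that backup in place.

**Remedy:**

1. Change the temperature first, for both growth and infection. Use 24°C for RPS4. For another receptor, pilot 22°C and 24°C, one after the other if you have a single chamber. Do not jump to 28°C, which disables AvrRps4-triggered resistance even in wild type.
2. Put a logger level with the rosettes, since the display may not reflect their surroundings. Maintain 70% humidity and eight-hour days at 90–140 µmol photons/m²/s.
3. Infiltrate four-week-old plants of every genotype at 5×10⁴ CFU/mL, using the effector strain and an empty-vector control. Sample on days 0, 2 and 4.
4. Take mean log10 control count minus mean log10 effector count as each genotype's protection. The wild-type value minus the mutant value estimates what the gene alone supplies at that temperature.

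**Reading the retest:**

- If only the mutant loses protection, confirm this in independent experiments.
- If both remain strongly and equally protected, try slightly warmer.
- If wild type has no protection, suspect overheating or assay failure.
- If the control strain grows poorly in the mutant, its basal defense is elevated.

**Tracing the backup:** Test wild type, the receptor mutant, a candidate backup mutant and their double mutant at both temperatures. Candidates include SNC1 and paralogs such as RPS4B.

**Limits:** The 24°C setting rests on one receptor in one laboratory, and other groups' experience is mixed, so validate it with your own controls. Warming does not remove every backup. Record accession and temperature beside every result, including negative ones.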